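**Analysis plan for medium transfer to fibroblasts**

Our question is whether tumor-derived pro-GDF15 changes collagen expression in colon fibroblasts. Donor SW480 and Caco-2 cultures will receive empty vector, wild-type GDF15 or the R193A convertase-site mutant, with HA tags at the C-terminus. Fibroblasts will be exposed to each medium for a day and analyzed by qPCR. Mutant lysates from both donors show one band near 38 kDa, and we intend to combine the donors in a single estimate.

One donor is Caco-2, a line in which R193A still gives rise to mature-sized GDF15. The clean lysates offer no reassurance, since wild-type lysates would look much the same. Combining donors could therefore mix precursor effects with mature-protein effects.

Each donor will first be qualified from its medium. Reducing HA blots of all three conditions will measure precursor near 35–40 kDa and product near 12–15 kDa. We will divide product signal by the sum of both signals and compare mutant against wild type from that donor. Precursor trapped in matrix may bias this fraction upward.

We will also map every pair of arginines separated by two residues, including those in the mature domain. Residues 209–212 are a plausible but unproven backup site. If product persists, we will inhibit convertases and metalloproteinases separately and determine its N-terminus, because size alone will barely distinguish the cuts.

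Only media with negligible mature protein will enter the precursor estimate. A donor that fails will be replaced or given a redesigned construct.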